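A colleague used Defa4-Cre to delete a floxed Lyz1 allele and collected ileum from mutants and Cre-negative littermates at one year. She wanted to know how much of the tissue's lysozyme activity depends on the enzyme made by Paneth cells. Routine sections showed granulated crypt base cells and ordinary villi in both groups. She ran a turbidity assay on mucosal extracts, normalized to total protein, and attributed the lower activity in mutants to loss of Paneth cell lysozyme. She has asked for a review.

Most people would begin by confirming the deletion and comparing activity between littermates, and that is the right approach here.

Age becomes a concern with this driver when it removes a gene that other lineages need in order to form. With Atoh1, older mice can lose goblet and enteroendocrine cells along with Paneth cells in the small intestine, while the colon is spared. Her floxed gene is Lyz1, which encodes a secreted enzyme and does not specify a lineage. Within the ileal epithelium it is essentially a Paneth product, so even recombination throughout a crypt would remove the same source of enzyme. She does not need a young cohort to answer her question.

She should complete the ordinary checks.

1. Confirm genotypes and stain for lysozyme, verifying that the signal has gone from mutant Paneth cells and remains in controls.
2. Check that all extracts came from the same ileal position and were rinsed and stored alike, because Paneth cell abundance varies along the gut.
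3. Run both genotypes on each plate with a substrate-only blank and a lysozyme standard series. Keep pH, salt and temperature constant, since each affects the rate.
4. Take the initial linear fall in absorbance, subtract the blank rate, and convert it to units using the standards. Dilute and repeat samples above the standard range.
5. Divide units by the milligrams of protein in the well, and average technical replicates to obtain one value per mouse.
6. Compare genotypes, allowing for litter and sex. Calculate the fraction of activity lost as 1 − (mutant mean ÷ control mean), and give its confidence interval.

Some residual activity is reasonable because myeloid cells make lysozyme from the separate Lyz2 gene. Provided the assay checks pass, her interpretation stands and she can write it up as proposed.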